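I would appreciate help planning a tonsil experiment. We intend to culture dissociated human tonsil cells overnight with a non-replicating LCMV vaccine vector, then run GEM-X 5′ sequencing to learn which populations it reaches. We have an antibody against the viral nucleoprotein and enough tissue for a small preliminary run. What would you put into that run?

Try the kit as supplied. Although this RNA is untailed, oligo-dT detects replicating arenavirus vectors in roughly a third of cultured blood monocytes a day after one infectious unit per cell. Tonsil and a non-replicating vector need checking, so compare positive fractions per cell type with nucleoprotein flow cytometry.

Add every vector gene to your reference, or its reads go uncounted. Include a mock, and examine exposed samples' empty droplets and lymphocytes for background. RNA alone does not prove infection. Custom primers might increase detection, but reserve them for a shortfall against flow that deeper sequencing cannot close.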